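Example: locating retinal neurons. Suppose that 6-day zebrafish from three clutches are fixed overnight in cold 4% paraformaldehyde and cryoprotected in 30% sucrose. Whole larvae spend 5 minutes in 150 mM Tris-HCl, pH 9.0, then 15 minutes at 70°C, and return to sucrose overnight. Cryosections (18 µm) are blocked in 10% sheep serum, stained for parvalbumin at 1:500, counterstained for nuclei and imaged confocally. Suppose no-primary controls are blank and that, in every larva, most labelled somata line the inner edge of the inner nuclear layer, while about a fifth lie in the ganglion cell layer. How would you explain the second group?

The second group is most likely displaced amacrine cells, which normally reside in the ganglion cell layer. In larval zebrafish, parvalbumin antibodies label a subset of amacrine cells. Most sit at the inner edge of the inner nuclear layer, while a minority lie across the inner plexiform layer and send processes into it from the other side. Position alone does not make them ganglion cells.

Could the hot alkaline buffer have distorted the retina and misplaced them? The larvae were crosslinked overnight before heating, and 15 minutes at 70°C is mild treatment for fixed tissue. To create this pattern, it would have to carry a fifth of the labelled somata across the dense plexiform layer in every larva. Heat damage would instead produce irregular tears, folds or shrinkage, readily visible with the nuclear counterstain. The blank controls also exclude autofluorescence and stray secondary antibody as the source.

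The staining thus shows the expected anatomy, with about four conventionally placed parvalbumin-positive amacrine cells for each displaced one.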